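A rat with a spinal injury is placed on a turning rod and simply lets go. It scores zero seconds, although it might have managed well had it tried. The test demands cooperation along with strength, so it understates recovery.

An enzyme that cuts DNA can be shortchanged too, when judged by how many yeast cells it kills. Cut near a dispensable chromosome tip, cells rebuild the end and survive. Both tests ask for something beyond the ability being tested.

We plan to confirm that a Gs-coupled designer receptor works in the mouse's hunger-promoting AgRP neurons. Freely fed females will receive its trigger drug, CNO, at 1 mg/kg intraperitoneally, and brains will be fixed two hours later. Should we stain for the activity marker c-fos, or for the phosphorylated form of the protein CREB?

One choice lies further downstream, and each added step lets a real response go unrecorded. Gs signalling phosphorylates CREB, but c-fos appears only if a gene is then switched on. That step, like the rat's cooperation or the yeast's death, can be missing, and a sound receptor would be written off.

For unknown reasons, Gs activation in these neurons can phosphorylate CREB and drive days of feeding without detectable c-fos induction. Gq-coupled receptors give the opposite staining pattern. So choose phosphorylated CREB, compare CNO with saline early in the light phase, and base group sizes on a pilot of that stain.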